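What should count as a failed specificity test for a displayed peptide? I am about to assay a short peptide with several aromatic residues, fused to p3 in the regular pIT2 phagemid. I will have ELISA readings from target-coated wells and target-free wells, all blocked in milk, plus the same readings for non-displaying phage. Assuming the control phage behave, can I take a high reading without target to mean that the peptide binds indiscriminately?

A phage ELISA measures retention of the whole particle, including whatever connects the peptide to the coat. In pIT2 that connection is a 27-residue linker carrying His and myc tags, and it can contribute substantial background when a hydrophobic peptide is displayed on it. A high reading on milk is therefore not enough to fail your peptide. Stop-codon controls lack the displayed linker as well as the peptide, so they cannot separate the two.

If your clone sticks and the control does not, do the following.

1. Remove the linker, for instance by inverse PCR, so that precisely three alanines separate your original peptide from p3.
2. Use an antibody against the phage for detection, since anti-His and anti-myc will have nothing to recognise.
3. Test both constructs on target and milk-only wells in dilution series with equal virion numbers, including non-displaying phage for each.
4. Choose the short version if background falls and the target is more clearly distinguished across the series, even with weaker signals overall.
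5. Should target binding vanish, verify display and then try an intermediate spacer without tags. Should background persist, look into the blocker, plastic and peptide.

The evidence is narrow. The change gives much less background with binding intact for one aromatic nine-residue peptide recognising human IgG, which is why step 3 is worth doing.

Why the linker contributes is unsettled. The peptide and long linker might form a sticky fusion, perhaps a random coil. The tags might instead bind milk proteins, by themselves or together with the peptide. A successful swap will not tell these apart, and it need not, as it removes length and tags together.

Keep regular pIT2 if binding is already clean, and fix blocking, washing, dose and detection if control phage are just as sticky. Otherwise, reclone, and fail the peptide as nonspecific if milk binding matches target binding on both the short construct and the synthetic peptide.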